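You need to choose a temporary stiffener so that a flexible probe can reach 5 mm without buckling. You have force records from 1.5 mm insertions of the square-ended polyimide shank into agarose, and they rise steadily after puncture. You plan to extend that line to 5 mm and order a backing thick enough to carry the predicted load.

**Likely problem.** The design load depends on why force rises. Square ends tend to compress gel and crack it conically, with slopes tens of times those of thin points, or more. Shaft friction can also multiply force at depth. A thicker backing may worsen either, so the extrapolated line is unreliable.

**Diagnosis.** Before ordering, drive a mock-up of the stiffened probe the full 5 mm, using a load cell with ample headroom. Record video with DiI (2 mg/mL in ethanol), allowing seconds for it to enter the cracks. Look for branching cones and penetration well short of travel. Then measure the force of backing out, which suggests friction or adhesion if it is substantial.

**Remedy.** If you see cones, try a thinner, sharper leading tip. If the crack is straight and withdrawal is hard, try lubricant. Both causes can coexist, so image again after either change. Size the backing from the largest full-depth force, with margin.

**Limits.** Evidence across labs is mixed, and the modes are unconfirmed in living brain. Verify the finished assembly yourself.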